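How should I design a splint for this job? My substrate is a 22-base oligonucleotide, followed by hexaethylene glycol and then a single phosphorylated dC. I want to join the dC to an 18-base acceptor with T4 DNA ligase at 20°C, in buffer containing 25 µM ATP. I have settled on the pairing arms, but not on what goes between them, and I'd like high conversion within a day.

Excess ATP often stalls these reactions at the adenylate, but 25 µM is low enough.

The real decision is what to lay alongside a floppy link. It is tempting to choose something firm and generous, yet a firm piece dictates how far apart its ends sit, and may put them out of the link's range.

For you, that tempting piece is a run of adenines, stacked like a helix. Six would span about 29 Å against your tether's usual 19 Å, and would leave nearly everything unligated, probably because they resist bending aside.

Use two thymidines. Unpaired bases must fit or loop out: two span 18.6 Å, and thymidines tolerate excess length far better than adenines. Don't omit the spacer, since that gives very little product. Mix 3.3 µM substrate with 4 µM ligase and 1.25 equivalents each of splint and acceptor, and look for about 90% conversion on a denaturing gel at six hours.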